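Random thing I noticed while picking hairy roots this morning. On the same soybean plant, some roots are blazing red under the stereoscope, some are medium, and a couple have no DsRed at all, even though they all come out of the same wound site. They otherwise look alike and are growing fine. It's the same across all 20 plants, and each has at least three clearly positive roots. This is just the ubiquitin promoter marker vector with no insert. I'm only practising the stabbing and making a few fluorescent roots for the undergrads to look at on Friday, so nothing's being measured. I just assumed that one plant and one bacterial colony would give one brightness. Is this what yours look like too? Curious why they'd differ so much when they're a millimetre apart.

Yes, that's normal for hairy roots. Each root generally comes from a separate transformation event, so even neighbours differ in T-DNA copy number, insertion site and silencing, and therefore in brightness. The dark ones usually received only the root-inducing T-DNA without your marker, or are ordinary adventitious roots from the wound.

With at least three positives on all 20 plants, your stabbing is working and you have plenty for Friday. Keep the roots moist, rinse off any substrate before viewing, and leave a dark root beside a bright one. It makes a good built-in negative control when the students switch from white light to fluorescence.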